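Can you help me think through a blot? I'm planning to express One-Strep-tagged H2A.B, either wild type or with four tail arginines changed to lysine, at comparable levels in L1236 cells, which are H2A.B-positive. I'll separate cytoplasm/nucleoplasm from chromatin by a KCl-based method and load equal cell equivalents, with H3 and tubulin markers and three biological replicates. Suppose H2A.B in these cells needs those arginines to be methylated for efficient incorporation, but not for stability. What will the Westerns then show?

A newly made H2A.B molecule pairs with H2B, travels with chaperones into the nucleus and awaits deposition. On the stated assumption, the wild type is methylated and incorporated efficiently. The mutant keeps its positive charge, but arginine methyltransferases cannot act on its lysines, so it spends longer unincorporated. Because it remains stable, it accumulates in the soluble pool. Endogenous H2A.B cannot readily carry it into chromatin, since each molecule forms its own dimer with H2B.

The tag and introduced construct could leave extra protein soluble by hindering deposition or saturating the methylation machinery. However, both versions carry the same small tag at comparable levels, in cells that already handle H2A.B. To hide the difference, these effects would have to prevent most methylation-dependent incorporation of the wild type. A somewhat higher soluble background in both is much more likely.

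After lysis, incorporated H2A.B faces dilution, salt and waiting time, and it is held less tightly than canonical H2A. Some could leach out while H3 stays in the pellet, so H3 alone does not prove its retention. Erasing the contrast would nevertheless require stripping most of the wild type, which is unlikely during a brief, cold separation at roughly physiological KCl concentrations. The substitutions also preserve charge, limiting any purely electrostatic difference in extraction.

The Westerns, probed for the tag to exclude endogenous protein, should therefore show a weaker chromatin band and a stronger cytoplasm/nucleoplasm band for the mutant than for the wild type, with similar totals across the two fractions. Some mutant may remain on chromatin and some wild type will be soluble, so the informative result is the mutant's lower chromatin-bound share. H3 should stay with chromatin and tubulin with the soluble fraction, both unchanged between constructs.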